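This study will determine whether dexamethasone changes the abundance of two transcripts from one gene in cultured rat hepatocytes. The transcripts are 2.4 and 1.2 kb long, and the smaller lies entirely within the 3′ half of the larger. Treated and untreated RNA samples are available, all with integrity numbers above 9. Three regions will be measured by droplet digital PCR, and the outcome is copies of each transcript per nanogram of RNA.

We will reverse transcribe in bulk with SuperScript IV and a single gene-specific primer downstream of all amplicons, then partition the cDNA. This can retain linkage across nearly 3 kb, whereas routine random priming would split long transcripts and inflate the short count.

Wells must have under 20% positive droplets. Long copies per droplet will be estimated as −ln(1 − f), where f is the triple-positive share of all droplets, and short copies from their corresponding pattern. Estimates will be scaled for droplet volume, dilution and RNA input.

Validation will precede any treatment comparison, because both one-step and two-step workflows can misreport intact RNA as partial, with unexplained variation between laboratories. We will test full-length DNA, compare a synthetic RNA's Poisson-corrected intact fraction with electrophoresis, and require stable short counts after long-form knockdown.

One-step with Poisson-corrected linkage will be reserved for two-region checks of purified synthetic RNA. There it can approximate electrophoresis even at roughly 9 kb, a length at which hexamer- or oligo(dT)-primed two-step can substantially undercount intact molecules.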